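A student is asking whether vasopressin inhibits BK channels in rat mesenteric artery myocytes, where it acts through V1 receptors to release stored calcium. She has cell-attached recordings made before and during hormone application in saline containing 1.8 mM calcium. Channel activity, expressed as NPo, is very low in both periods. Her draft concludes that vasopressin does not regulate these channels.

**Why is her conclusion premature?**
There is little resting activity to lose, and vasopressin's calcium rise stimulates BK channels, potentially cancelling any inhibition.

**What should she do instead?**
She should raise calcium first with 1 µM ionomycin in the same saline, await steady activity, and add vasopressin while maintaining ionomycin. Inhibition equals 1 − NPo(vasopressin plus ionomycin)/NPo(ionomycin). Imaging should confirm that calcium climbs no further, and vehicle controls will expose rundown.

**Why not remove calcium?**
That would leave even fewer openings and might disable calcium-dependent enzymes carrying the inhibitory signal.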